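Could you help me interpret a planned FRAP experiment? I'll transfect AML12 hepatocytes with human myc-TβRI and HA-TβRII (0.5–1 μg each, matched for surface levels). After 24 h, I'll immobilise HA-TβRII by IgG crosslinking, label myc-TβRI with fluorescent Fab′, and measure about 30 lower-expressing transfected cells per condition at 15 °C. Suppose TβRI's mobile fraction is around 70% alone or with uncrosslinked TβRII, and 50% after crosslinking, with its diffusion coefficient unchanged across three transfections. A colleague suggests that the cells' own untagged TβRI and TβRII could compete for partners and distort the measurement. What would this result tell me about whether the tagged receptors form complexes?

The telling detail is that the mobile fraction falls while the diffusion coefficient stays put. That is the pattern expected when some TβRI remains attached to immobilised TβRII throughout the recovery. Rapid binding and release would instead slow diffusion and leave the final recovery largely intact.

Could the untagged receptors change that reading? Endogenous TβRII has no HA tag, so any myc-TβRI it captures would generally stay mobile. Endogenous TβRI would occupy some HA-TβRII and leave fewer places for the labelled receptor. Both forms of competition shrink the drop, so neither explains it away. The same endogenous receptors are also present in your uncrosslinked control, and plasmid-driven receptors usually outnumber them even in the dimmer cells that are bright enough for FRAP. At most, I would expect a modest underestimate of association.

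Your result would therefore be good evidence that the tagged receptors form complexes at the cell surface without added ligand. The unchanged 70% with uncrosslinked TβRII shows that coexpression alone does not immobilise TβRI. The fall to 50% means that about 20% of all labelled TβRI, or roughly 29% of the normally mobile pool (20/70), is held in complexes with HA-TβRII that are stable over the FRAP timescale at 15 °C and these expression levels.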